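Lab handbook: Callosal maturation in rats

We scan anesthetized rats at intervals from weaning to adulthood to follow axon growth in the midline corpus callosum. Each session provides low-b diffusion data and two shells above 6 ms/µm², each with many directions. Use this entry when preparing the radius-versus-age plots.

1. Calculate both spherical-mean (SM) and spherical-variance (SV) radii, because purely axonal signal makes them match, whereas repeatability can hide bias. Use r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), with κ = 7γ²G²δ/(48D₀) and y = √b·SM or b^(3/2)·SV/(2bD∥ − 3). The inputs are each shell's normalized order-zero and order-two harmonic norms, regionally averaged.
2. Simulate noise and vary parallel diffusivity D∥, since either can create a gap.
3. Label persistently mismatched values "effective MR radii," because growth may not be axonal. SV removes somas, but simulations suggest glial processes enlarge both estimates, generally SM more.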